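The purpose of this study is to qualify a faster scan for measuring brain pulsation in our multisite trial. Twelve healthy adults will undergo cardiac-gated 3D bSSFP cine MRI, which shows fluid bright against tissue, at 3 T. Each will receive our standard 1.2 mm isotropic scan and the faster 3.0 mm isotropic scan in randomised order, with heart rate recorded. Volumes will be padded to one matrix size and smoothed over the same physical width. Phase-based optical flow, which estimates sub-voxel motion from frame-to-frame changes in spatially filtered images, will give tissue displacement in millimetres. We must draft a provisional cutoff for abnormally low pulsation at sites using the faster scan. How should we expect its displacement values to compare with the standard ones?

A displacement of 0.1 mm is one twelfth of a standard voxel and one thirtieth of a fast one, which might suggest that the faster scan will miss motion. However, phase-based methods resolve small fractions of a voxel, and the roughly sixteenfold larger voxel volume improves signal relative to noise. Averaging could flatten local peaks, but much brain motion is coherent over distances well beyond 3 mm. Heart rate drift should add little systematic bias, given gating and randomised order.

The algorithm also assumes that material keeps its brightness as it moves. Cerebrospinal fluid does not, because it flows back and forth with every beat, and bSSFP signal responds to inflow and flow-related dephasing. Where fluid and tissue share a voxel, a change in fluid brightness resembles movement of the boundary. This change is locked to the heartbeat, so gating preserves it.

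Apparent displacement is approximately the intensity change divided by the spatial intensity gradient. A fluctuation equal to 3% of the contrast across a boundary one voxel wide therefore mimics about 0.04 mm of motion at 1.2 mm resolution, but 0.09 mm at 3.0 mm. These illustrative values are comparable to real pulsation. Coarse voxels also mix fluid into more of the tissue near ventricles, sulci and the brainstem. Padding cannot recover that separation, and matched smoothing may narrow the discrepancy without reliably removing contamination from the estimates. False signal can thus outweigh the modest loss from averaging.

The main risk is that the faster scan will read higher than the standard one, especially beside fluid spaces, with closer agreement in deep tissue. Confidence in that direction is moderate, and the size is uncertain. A cutoff carried over unchanged, or lowered to allow for blurring, could pass patients whose pulsation is abnormally low. The provisional cutoff should come from the twelve paired scans, region by region, using tissue masks drawn well back from fluid boundaries.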